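A flexible linker with as many residues as an enzyme's helical stem looks like a fair test of the stem's sequence. Yet I read that it can lower activity, possibly through misfolding, while one half as long works well. The swap removes more than sequence, and sequence gets the blame. I take from this that an engineered protein can differ from its parent in ways nobody ordered.

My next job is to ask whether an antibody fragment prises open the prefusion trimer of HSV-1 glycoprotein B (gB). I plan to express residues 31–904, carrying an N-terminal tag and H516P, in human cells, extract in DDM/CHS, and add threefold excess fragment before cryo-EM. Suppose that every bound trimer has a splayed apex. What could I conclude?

I too have a substitution that I am trusting to do only one thing. But whatever else relies on the altered part is liable to go with it. My linker is the proline, meant to deny postfusion gB its straight central helix. My unintended casualty is closed prefusion gB, whose helix is also straight. I would be crediting the antibody with an opening that I had built in.

H516P leaves gB entirely in an open, primed state without any antibody, probably because it penalises both straight forms. I could therefore conclude only that the fragment binds primed gB.

Unlike the enzymologist, I need no series of replacements, because full-length wild type extracted in DDM/CHS at pH 8 is already about 80% closed. I will image that with and without fragment, subclassify in three dimensions, and compare the closed fractions. For a uniformly closed reference, I will use the S392C/A527C disulfide with no proline.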